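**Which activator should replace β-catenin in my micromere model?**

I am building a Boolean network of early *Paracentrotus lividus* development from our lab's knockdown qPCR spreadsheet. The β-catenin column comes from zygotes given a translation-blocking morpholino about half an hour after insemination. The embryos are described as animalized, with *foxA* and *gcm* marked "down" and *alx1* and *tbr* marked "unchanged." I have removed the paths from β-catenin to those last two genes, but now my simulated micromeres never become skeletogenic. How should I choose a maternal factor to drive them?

A morpholino dataset reports what happens when new translation stops, while protein made earlier remains free to act. In *P. lividus*, the first 20 minutes or so after fertilization provide enough β-catenin to turn on skeletogenic genes at approximately normal qPCR levels. Non-skeletogenic mesoderm and endoderm need hours of production. That explains your whole column, including the animalization, without a replacement activator.

Restore the paths, allowing them to be indirect, and relabel the column "translation blocked from 30 minutes." Give synthesis and available protein separate nodes. In simulations of your treatment, let the early protein trigger the skeletogenic program. Only a block imposed before fertilization should remove that trigger.

To test this wiring, ask for sibling groups injected as unfertilized eggs and as zygotes, plus controls, sampled at about 10 and 15 hours. Expect *alx1* and *tbr* to vanish in the first group, and *foxA* and *gcm* to fall in both.

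Avoid coding 20 minutes as the duration of nuclear activity, which may last longer. Also, "unchanged" at that timing rests on sparse replication and a twofold cutoff, so check your own replicates for smaller decreases.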